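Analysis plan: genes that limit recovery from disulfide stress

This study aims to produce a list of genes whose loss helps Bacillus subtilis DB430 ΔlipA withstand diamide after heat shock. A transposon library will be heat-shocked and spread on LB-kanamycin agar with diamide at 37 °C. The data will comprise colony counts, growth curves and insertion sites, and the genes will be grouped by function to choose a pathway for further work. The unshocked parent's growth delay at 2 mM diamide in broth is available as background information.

The selection dose will be fixed first, by titration on LB-kanamycin agar with the heat-shocked library at the screening inoculum. The gene list depends on this, because 400 µM, a fifth of the broth dose, yields no colonies within 40 hours. Plates at 2 mM would leave nothing to map and would say nothing about which genes matter.

Fresh plates at 0, 100, 200 and 400 µM will be read at 16, 24 and 40 hours. We expect single colonies at 200 µM and poorly tolerant satellites at 100 µM. The screen will use the dose giving sparse, discrete colonies, with intermediate doses tested if plates jump from overgrown to empty.

Cells screened will be reported as kanamycin-resistant colony-forming units per mL, counted without diamide, × mL per plate × number of plates.

Since most picks will be no better than the parent in broth, all will be retested in LB with 2 mM diamide. We will map those reaching OD600 0.5 more than one standard deviation before the mean of three parental wells. A gene will enter the functional grouping only if its clean deletion improves tolerance to diamide after heat shock.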